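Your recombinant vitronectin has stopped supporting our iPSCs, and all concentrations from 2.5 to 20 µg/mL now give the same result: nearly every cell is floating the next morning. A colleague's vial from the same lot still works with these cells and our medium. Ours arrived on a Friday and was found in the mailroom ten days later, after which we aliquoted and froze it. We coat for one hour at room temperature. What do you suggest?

Your vial most likely lost activity during those ten days in the mailroom. The same lot works with your cells and medium, and your coating conditions are standard. Refreezing won't restore it, so I'd replace it.

1. Send us the lot and order numbers to arrange a replacement, with midweek delivery to a named person.
2. Meanwhile, borrow your colleague's vitronectin or use Matrigel or laminin-521 to protect your cells.
3. To confirm, coat wells from both vials yourself at 5 µg/mL and seed the same cell suspension. If only yours fails, discard those aliquots. If both fail, check your diluent and plate type, and that the wells aren't drying out.
4. Freeze the replacement on arrival at the datasheet temperature, and make single-use aliquots at first thaw.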